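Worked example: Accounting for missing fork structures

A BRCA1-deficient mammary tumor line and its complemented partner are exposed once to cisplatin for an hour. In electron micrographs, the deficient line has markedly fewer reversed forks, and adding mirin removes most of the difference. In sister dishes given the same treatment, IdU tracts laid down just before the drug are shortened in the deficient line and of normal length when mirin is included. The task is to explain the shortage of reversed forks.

Begin by asking whether anything besides protection of regressed arms is needed to explain the rescue. That concern arises when cells favor PRIMPOL repriming, typically after an earlier genotoxic dose. Such cells can show little reversal while their nascent tracts remain intact. Mirin may still raise their reversal count, possibly by diverting forks from the gap-forming pathway, so the count alone would suggest degradation that the fibers do not show.

In this example, the sister dishes answer that question. Nascent DNA is lost under the very treatment used for microscopy, and mirin prevents the loss. Degradation has been observed independently, and the conventional analysis can go ahead.

1. For each sample, express reversed forks as a fraction of all replication forks scored. Use the same criteria for a four-way junction throughout, preferably with sample identities hidden.

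2. Compare the deficient and complemented lines without mirin. The difference is the shortfall associated with losing BRCA1.

3. Compare the deficient line with and without mirin to establish how much of that shortfall is recovered.

4. Measure IdU tracts on fibers that also carry the second label. Calculate fractional shortening as one minus the ratio of the median treated length to the median untreated length, and repeat for the mirin samples. A loss of roughly a third without the inhibitor is a reasonable expectation.

5. Confirm that both effects recur in independent experiments, and present the microscopy and fiber measurements together.

The appropriate conclusion is that the data support MRE11-dependent degradation of reversed forks in the deficient line. There is no need to deplete or overexpress PRIMPOL to justify that statement. Specify that it applies to a single cisplatin exposure, since that is the condition under which the two assays agree.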